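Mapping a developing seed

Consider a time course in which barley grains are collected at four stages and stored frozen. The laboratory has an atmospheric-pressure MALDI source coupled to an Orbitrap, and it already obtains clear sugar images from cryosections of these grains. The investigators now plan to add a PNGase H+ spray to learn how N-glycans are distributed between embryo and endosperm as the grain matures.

Whatever the instrument, unfixed plant sections may yield no N-glycans, probably because glycoproteins are lost or inaccessible. Fix intact grains in 10% formalin for 24 hours and embed them in paraffin. Dewax and rehydrate the sections, then steam them for 30 minutes in citraconic buffer near pH 3. Dry them without a water exchange before spraying PNGase H+, which works best near pH 2.6. Because evidence is sparse and laboratories disagree, confirm that one section yields xylosylated and core-fucosylated glycans before processing the series. Reserve frozen grains for sugar imaging.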